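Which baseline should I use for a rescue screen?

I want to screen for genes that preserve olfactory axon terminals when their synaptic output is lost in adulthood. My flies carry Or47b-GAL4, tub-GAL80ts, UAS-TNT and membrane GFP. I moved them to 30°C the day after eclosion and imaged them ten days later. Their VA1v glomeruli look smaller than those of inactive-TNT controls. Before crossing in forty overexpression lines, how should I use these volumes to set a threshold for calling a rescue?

Most people would put the threshold partway between the two genotypes, but that gap may reflect injury. TNT can damage axons, particularly in young adults at high expression, so your screen could select genes that protect against toxicity. Inactive TNT cannot settle this, since it neither silences nor injures.

Rebuild the baseline with less toxin first. Raise both genotypes at 17°C, leave the adults there for about eight days, then give them roughly four days at 27.5°C and dissect. Have someone score coded images for beaded, fragmented or missing axons. If these appear, try older flies or a cooler or shorter induction. Also image projection neuron odor responses, because a gentler shift may leave some transmission.

Adopt the mildest schedule that blocks output, and compare raw volumes. The suggested age and temperature rest on experience with one neuron class and may not eliminate damage, so check them in Or47b. If a gap remains with healthy-looking axons, set your threshold from it. Otherwise, you may have no silencing phenotype to rescue.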